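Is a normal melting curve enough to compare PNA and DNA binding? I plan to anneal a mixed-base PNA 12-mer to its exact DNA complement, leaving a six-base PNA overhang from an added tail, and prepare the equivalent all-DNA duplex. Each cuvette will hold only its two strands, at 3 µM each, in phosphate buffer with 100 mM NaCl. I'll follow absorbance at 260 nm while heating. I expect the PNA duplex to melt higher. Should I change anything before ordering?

Your expectation is sound. A matched, mixed-base PNA–DNA duplex generally melts above its all-DNA counterpart at this salt concentration, and an ordinary melting curve will show the difference.

The length of that overhang would matter if you were adding a DNA input to bind it and displace the resident strand. In that reaction at 37°C, at least for one family of unstructured sequences, six bases fall short of full speed and the rate keeps rising through ten. Someone using room-temperature all-DNA design rules could then read too early and mistake an incomplete reaction for a weak signal.

Your cuvettes, however, contain only the two annealed partners. Nothing invades the duplex, and you are measuring its stability, so displacement rates have no bearing on the design.

Heat both samples slowly, at about 0.5°C per minute, over a range wide enough to capture both baselines. Subtract the buffer blank, check that the cooling curves retrace the heating curves, and take each transition midpoint as the melting temperature. Order the strands as designed and run the usual melt.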